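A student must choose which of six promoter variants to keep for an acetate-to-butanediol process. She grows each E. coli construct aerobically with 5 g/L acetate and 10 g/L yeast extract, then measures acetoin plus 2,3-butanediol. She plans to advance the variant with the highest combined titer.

**Why might she choose wrongly?** Nearly all the product may come from extract, so her ranking need not reflect acetate conversion.

**Would acetate-free blanks rescue the ranking?** They are necessary, but subtracting them may leave almost nothing to rank.

**How should she repeat the screen?** She should use buffered mineral medium with acetate, trace metals, vitamins and one initial 0.88 g/L dose of aspartate, preferably in an ldhA adhE deletion host despite the aeration. After checking that dose in her strain, she should rank by blank-corrected diols per gram of acetate consumed.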